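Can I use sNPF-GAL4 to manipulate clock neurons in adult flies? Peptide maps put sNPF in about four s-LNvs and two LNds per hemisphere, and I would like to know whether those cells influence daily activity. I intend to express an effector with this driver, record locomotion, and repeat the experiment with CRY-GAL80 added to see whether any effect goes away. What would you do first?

Count the clock neurons your stock labels before you record any behavior. The maps describe the peptide, and at least one sNPF-GAL4 line seldom marks these cells. Even with antibody-stained 40xUAS-mCD8::GFP, it averages less than half a cell of either type per hemisphere.

Cross your driver to that reporter. Fix about five brains of your experimental sex at zeitgeber time 20, and stain for GFP, PDF and Timeless. Find the clock cells by the last two markers, then score GFP inside them. Bright mushroom bodies tell you that the cross and GFP stain worked.

CRY-GAL80 will not settle which cells matter. The driver reaches many other neurons, and the repressor could act in some of those, so crediting a behavior to clock cells takes independent evidence.

If you find roughly four s-LNvs and two LNds per side, confirm that with your effector and go ahead. If labeling is sparse, design around the numbers you get, and if it is close to zero, try validating a different driver before filling the monitors.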